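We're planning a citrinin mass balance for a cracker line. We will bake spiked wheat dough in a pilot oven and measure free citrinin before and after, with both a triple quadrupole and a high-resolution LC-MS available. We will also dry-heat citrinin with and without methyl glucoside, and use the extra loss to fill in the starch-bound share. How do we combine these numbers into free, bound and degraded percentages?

Your bound share would come from disappearance in a methyl glucoside mixture. That compound increases citrinin loss on dry heating, yet yields at most traces of identifiable conjugates. Starting citrinin minus remaining citrinin lumps together every route of loss, so binding needs its own measurement, made on starch.

Starch-bound material is too large for this LC-MS analysis until amylase cuts it into small pieces. The pieces to seek have the composition citrinin + sugar − H₂O − CO₂. For protonated glucose conjugate, that gives:

250.0841 + 180.0634 − 18.0106 − 43.9898 + 1.0073 = 369.1544.

A second glucose unit gives 531.2072. Hot digestion might itself create conjugates, which is why the procedure needs a control.

1. Mix 100 mg soluble starch, 100 µL water and 200 µL citrinin (1 mg/mL in acetonitrile). Evaporate overnight and heat uncapped at 140 °C for 60 minutes.
2. Heat citrinin alone and two portions of starch alone. Give one portion equal citrinin just before digestion.
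3. Digest with 2 mL water and 100 µL heat-stable α-amylase at 95 °C for 30 minutes.
4. Add 200 µL cooled supernatant to 800 µL acetonitrile, centrifuge at 15,000 g for 10 minutes, and dilute with water to 40% acetonitrile.
5. Run reversed-phase, high-resolution LC-MS in positive mode. Keep peaks within 5 ppm that precede citrinin, exceed twice the starch blank and are absent from citrinin alone.
6. Proceed if both ions appear mainly after co-heating. If the late-spiked control looks similar, first try washing out free citrinin before digestion.

Then digest 1 g cracker in 4 mL sodium acetate (50 mM, pH 4.9) with 200 µL amylase at 95 °C for 30 minutes, followed by 1 mg amyloglucosidase at 55 °C for 14–16 hours. Include a blank cracker spiked just before digestion, and target 369 on the triple quadrupole.

Without a conjugate standard, report free citrinin as a percentage, the conjugate as semiquantitative, and the missing citrinin as unassigned.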